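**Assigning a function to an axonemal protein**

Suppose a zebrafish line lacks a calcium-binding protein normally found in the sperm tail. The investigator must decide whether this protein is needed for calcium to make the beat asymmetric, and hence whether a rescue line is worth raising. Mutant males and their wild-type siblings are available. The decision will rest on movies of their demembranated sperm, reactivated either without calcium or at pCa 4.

Genotypes can be compared only if flagella beat in calcium, so establish that first. Although ATP accelerates beating, it lowers the proportion of cells reactivated. At pCa 4, 150–200 µM may immobilize even wild-type sperm while calcium-free controls still move, concealing any mutant defect.

Titrate wild-type sperm from 50 to 200 µM ATP under both conditions, holding ADP at 50 µM for more uniform frequencies. Apply to both genotypes the concentration that keeps the most cells beating steadily in calcium, however slowly. The threshold is thinly documented, so recheck it whenever the buffer changes.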